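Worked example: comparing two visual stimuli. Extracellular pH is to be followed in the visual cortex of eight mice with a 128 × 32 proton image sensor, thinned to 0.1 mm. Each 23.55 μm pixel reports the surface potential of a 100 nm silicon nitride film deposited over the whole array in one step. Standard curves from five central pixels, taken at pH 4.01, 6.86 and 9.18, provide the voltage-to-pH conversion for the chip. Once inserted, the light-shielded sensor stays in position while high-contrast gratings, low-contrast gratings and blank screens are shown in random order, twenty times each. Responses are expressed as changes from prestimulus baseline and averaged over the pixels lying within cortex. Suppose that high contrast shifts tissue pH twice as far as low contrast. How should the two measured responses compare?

Let's start with the signal. Silicon nitride gives roughly 50 to 55 mV per pH unit, so plausible shifts of 0.01 to 0.1 units produce about 0.5 to 5 mV. Our calibration spans roughly 270 mV and brackets tissue pH, so saturation is unlikely. The surface should also respond within a fraction of a second, against tissue changes lasting seconds.

Could five central pixels misrepresent an array measuring about 3 by 0.75 mm? With one deposition, we would expect sensitivities to differ by roughly a few percent, while baseline subtraction removes offsets. More importantly, the same pixels measure both stimuli. A pixel reading 10% low turns shifts of 0.04 and 0.02 into 0.036 and 0.018, preserving the ratio. To distort it appreciably, we would need large sensitivity differences aligned with different activation patterns for the two contrasts, which is unlikely.

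Drift could rival these small signals over minutes, but we take a fresh baseline each trial, randomise the order and have blanks to reveal any remainder.

We should therefore measure a high-contrast response about twice the low-contrast response, in the same direction. Any modest calibration error affects their absolute sizes and essentially cancels from the ratio.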